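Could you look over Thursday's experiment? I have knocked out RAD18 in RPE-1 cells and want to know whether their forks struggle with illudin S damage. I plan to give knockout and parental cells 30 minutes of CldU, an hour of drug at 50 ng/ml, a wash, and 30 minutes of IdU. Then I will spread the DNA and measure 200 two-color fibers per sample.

Make one change: after washing out the drug, leave the cells in plain medium for three hours before adding IdU. Illudin S needs activation, and its effect on replication builds for hours, so immediate labeling could make your knockout look normal.

Keep CldU before treatment. The colors will no longer need to touch, which is a worthwhile trade. Measure them separately and divide median IdU length by median CldU length, including vehicle controls with the same wait. Three hours rests on limited evidence, so check zero, one and three hours in RPE-1 using polymerase κ depletion as a deficient control.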